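Dear student,

What would an empty carrier do? Small disks of lipid and protein, used to bring a growth signal to mouse blood stem cells, can raise cell numbers with nothing aboard. We don't know how. Anyone comparing loaded disks with buffer gives the cargo too much credit.

Antibodies offer another example. Mast cells grown from marrow pick them up regardless of specificity, probably because of their granules. An antibody-free control makes this look like recognition, while an irrelevant antibody uncovers it. Both mistakes come from taking away too much.

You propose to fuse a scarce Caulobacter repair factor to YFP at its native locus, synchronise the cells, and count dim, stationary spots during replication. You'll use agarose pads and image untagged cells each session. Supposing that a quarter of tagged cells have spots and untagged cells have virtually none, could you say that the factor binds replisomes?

Your control likewise discards carrier and cargo together, letting the carrier's behaviour count toward the cargo's. YFP is your disk, and the repair factor your cargo, so any error would favour binding.

In E. coli, an unfused fluorophore driven by a low-copy promoter can show unexplained, fork-like foci in nearly a third of cells, despite an untagged score under 1%. Findings differ among labs, and I can only suspect it in Caulobacter. Unlike mast cell stickiness, which heparin suppresses, it has no blocker I can offer, so please measure it.

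Put YFP alone under your gene's expression signals. Image swarmer cells before replication begins, too, and calibrate with replisome subunits of known stoichiometry. Claim replication-associated binding only if the fusion consistently beats both YFP alone and the swarmers. Without an excess, write "not detected" and state your calibrated limit.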